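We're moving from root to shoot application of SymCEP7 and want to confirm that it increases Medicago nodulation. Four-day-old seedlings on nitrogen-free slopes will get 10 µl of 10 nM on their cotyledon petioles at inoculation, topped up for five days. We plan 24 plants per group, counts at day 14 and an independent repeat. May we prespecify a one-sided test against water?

You're predicting a direction after changing routes, which can be risky because easier access to a receptor may turn a helpful dose into an excessive one. With SymCEP7, the 1 µM that works on roots inhibits nodulation on petioles, probably because the endodermis no longer limits entry. A test for an increase would miss that.

Reversal requires too high a concentration, however. Your 10 nM is within the established promoting range of 10 pM to 10 nM, under these very conditions. Starting at inoculation also suits shoots, which don't need the roots' two-day lead. Go ahead, and specify more nodules than water as your alternative hypothesis.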